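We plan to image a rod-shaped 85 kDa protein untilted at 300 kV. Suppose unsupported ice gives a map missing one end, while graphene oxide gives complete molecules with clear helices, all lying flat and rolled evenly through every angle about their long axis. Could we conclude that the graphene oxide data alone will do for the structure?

Background from the support is the usual worry with so small a protein, but clear helices would show that you have enough contrast.

You would, however, be dismissing a dataset on its average, and averages conceal uncommon members. A truncated map from unsupported ice can hide intact particles, recoverable by removing the dominant partial classes and reclassifying in 2D with more classes. Discarding them hurts when they hold directional information that the supported particles lack.

Your rods would leave no such gap. Each projection supplies a central slice of the molecule's Fourier transform, and slices taken all around one axis sweep out the whole volume. End-on views are unnecessary, just as they are for helical filaments.

So yes, on that result the orientations would suffice. Set the unsupported data aside, refine the graphene oxide particles by themselves, and report directional resolution as you would for any map.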